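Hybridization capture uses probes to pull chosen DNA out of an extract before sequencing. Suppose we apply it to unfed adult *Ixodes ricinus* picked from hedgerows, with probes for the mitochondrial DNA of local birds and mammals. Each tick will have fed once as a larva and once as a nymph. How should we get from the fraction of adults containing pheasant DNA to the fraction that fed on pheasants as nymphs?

Let n and l be the fractions that fed on pheasants as nymphs and as larvae. Let a and b be the chances of detecting those meals, and c the background rate. When detections are uncommon, the positive fraction is roughly na + lb + c.

Crediting everything above background to nymphs assumes that b is zero. Yet in laboratory-reared, membrane-fed *I. ricinus*, quantitative PCR and reverse line blotting find larval-host DNA in some adults. Results differ between labs, and if capture finds it too, larval meals will inflate your estimate.

To isolate b, rear ticks on chicken blood as larvae and sheep blood as nymphs, and include freshly molted adults. Their chicken-positive rate is roughly b + c. Controls fed only sheep blood give c.

An excess over controls rules out stage assignment. Equally frequent chicken signals call for fixing contamination or specificity and retesting. Sparse detection of either meal settles nothing.

Assign nymphal hosts only if chicken never appears while sheep often does. Otherwise, report pheasant as "larval or nymphal meal, stage unresolved."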